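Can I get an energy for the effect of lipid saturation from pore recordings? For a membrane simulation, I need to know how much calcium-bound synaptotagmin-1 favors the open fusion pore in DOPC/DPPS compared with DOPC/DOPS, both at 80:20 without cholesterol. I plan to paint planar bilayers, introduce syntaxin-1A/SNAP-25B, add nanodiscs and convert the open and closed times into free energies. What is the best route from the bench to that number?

Your number depends most on getting DPPS into the membrane, and painting will not do the job because DPPS does not dissolve in decane. The basis for this is hands-on experience, not a measured solubility limit. Nor can you borrow a value from DOPS. Synaptotagmin-1 penetrates cholesterol-free DOPS membranes and stabilizes their pores in response to calcium, but DPPS largely prevents both effects. A DOPS value would overstate the stabilization in your saturated model.

Instead, suspend each 80:20 mixture at 30 mM in pure water. To 5 µl, add 1 µl of t-SNARE liposomes containing about 400 µM lipid and 400 nM protein, which takes care of protein delivery. Place the drop over the aperture and leave the cup horizontal in a vacuum desiccator for 60 minutes.

Mount the cup straight away. Put 25 mM HEPES, 10 mM KCl, pH 7.4, on the trans side, then push firmly on top of the cup to clear the aperture with buffer. Put 25 mM HEPES, 100 mM KCl on the cis side. Close the aperture again using a fine brush dipped in plain decane. After a bilayer forms, exchange the cis buffer, introduce the nanodiscs and collect traces in 0.5 mM BAPTA and in 0.5 mM free calcium.

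For pores that switch steadily between two states, calculate the apparent opening energy as ΔG = −RT ln(total open time / total closed time). Subtract the BAPTA value from the calcium value for each lipid. A more negative result means greater stabilization.

Label the compositions as starting mixtures, because decane may draw in DOPC more readily than DPPS. Prepare both lipids by this drying procedure, including the DOPS that you could have painted, and give your simulation the difference between their two calcium-induced energy shifts.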